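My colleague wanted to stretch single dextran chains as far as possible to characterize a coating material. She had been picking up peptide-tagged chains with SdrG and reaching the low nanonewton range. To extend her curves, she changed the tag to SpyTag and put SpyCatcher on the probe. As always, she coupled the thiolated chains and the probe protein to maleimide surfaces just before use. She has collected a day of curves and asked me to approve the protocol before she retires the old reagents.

She should hold on to the SdrG reagents, because they are likely to give her the higher forces. Her reasoning treats the anchors as equally strong in both protocols, but their strength depends on their past.

Under load, a maleimide-thiol adduct tends to hydrolyze into a sturdier, ring-opened form. Reversible pickup gives it many chances to do so, particularly on the probe. Permanent capture gives it a single pull, which usually finds the ring still closed. Her new curves may therefore stop earlier than the old ones.

I recommend that she select single-chain traces by dextran's characteristic conformational plateau, match the loading rates, and compare the median and upper percentiles of detachment. The single largest value would favor whichever dataset is bigger.

The conditioning explanation is plausible but not directly established. She can test it by splitting one batch and exposing half the probes and substrates to mildly alkaline buffer after conjugation, checking that SpyCatcher remains active. Stronger tethers would point to closed rings. Unchanged forces would suggest incomplete hydrolysis or a different weak link. Treating the substrate alone would leave the probe end limiting.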